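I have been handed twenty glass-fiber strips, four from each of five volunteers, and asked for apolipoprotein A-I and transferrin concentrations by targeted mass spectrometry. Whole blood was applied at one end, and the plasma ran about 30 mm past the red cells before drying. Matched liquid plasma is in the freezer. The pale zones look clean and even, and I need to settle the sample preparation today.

I will cut across each strip 5 mm and 20 mm beyond the red-cell edge and extract that entire piece. An even color does not mean even recovery. The first 5 mm can yield nearly twice as much protein per area as the rest, so sampling there would inflate both targets. Recovery keeps slipping farther out, which rules out small punches.

These distances rest on limited evidence from one design. I will first section triplicate strips from two volunteers every 5 mm and see where unnormalized recovery flattens, so I should request extra strips.

Plasma volume will be area times a factor calibrated for my window against the frozen plasma. Next I will plot each protein's relative deviation from its replicate mean. If a strip's proteins move together, I will multiply its responses by mean total protein across strips divided by its own total. I must keep the raw values, since this can erase real differences between volunteers.

Before reporting, I want coefficients of variation below 20% and each target's strip-to-liquid ratio for every volunteer.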